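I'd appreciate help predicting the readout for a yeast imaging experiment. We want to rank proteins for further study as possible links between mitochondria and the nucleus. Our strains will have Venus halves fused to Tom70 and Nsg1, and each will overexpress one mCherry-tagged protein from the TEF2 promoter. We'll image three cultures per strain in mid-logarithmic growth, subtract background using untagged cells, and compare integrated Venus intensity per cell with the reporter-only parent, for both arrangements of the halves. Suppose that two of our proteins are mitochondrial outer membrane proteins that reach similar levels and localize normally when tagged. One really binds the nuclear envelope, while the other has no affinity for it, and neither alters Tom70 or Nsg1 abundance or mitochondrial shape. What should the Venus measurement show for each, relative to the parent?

Let's draw the two membranes, with one Venus half on each. We get fluorescence only where they come close enough for the halves to join. The parent already has natural contacts, so it should show a few foci. With reporter abundance fixed, integrated intensity mainly follows how much membrane is brought within reach.

Could the reporter itself make a false tether? Assembled Venus is essentially irreversible, so it can stabilise contacts and raise the baseline. But the parent carries the same halves, and so does each candidate strain. For our non-binder to score, it would have to increase encounters between the membranes, and it has no envelope affinity and changes neither mitochondrial shape nor reporter levels. Could trapping instead hide a real tether? That would require the parent to have used up nearly all of one half already. With small contacts covering a minor part of the envelope, and growing cells continually making new reporter, we should have room for an increase, though it may not be proportional to area.

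Then we have mCherry, present at high density on the mitochondrial surface. It is monomeric, has no appreciable affinity for Venus or the envelope, and is carried at similar levels by both candidates. It would need to supply substantial adhesion of its own to confuse them, which is unlikely.

So we expect the true binder to raise integrated Venus intensity above the parent, with larger or more numerous patches where mitochondria meet the nucleus. The non-binder should stay near the parental level, keeping its baseline foci. Both arrangements of the halves should give that same ranking when each is compared with its own parent, although absolute brightness may differ. We can't predict the fold increase from these facts, but the binder is the one we would take forward.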